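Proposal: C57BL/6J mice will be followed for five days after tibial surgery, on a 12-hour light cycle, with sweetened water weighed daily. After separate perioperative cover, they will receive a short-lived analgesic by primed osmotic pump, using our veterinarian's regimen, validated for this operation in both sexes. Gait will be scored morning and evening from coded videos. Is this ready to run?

Review: Scorer bias is dealt with by coding the videos. I did pause over a quickly eliminated drug being asked to last all day, since such drugs run low whenever their supply is interrupted. Meloxicam in drinking water fails like this: mice drink mostly at night, its half-life is about 2.3 hours, and daytime levels sink below the estimated therapeutic range despite adequate total intake. At 20 mg/kg/day for five days it can also damage the gut, with females becoming sickest.

Those troughs require intermittent input, however, and your pump delivers whether the mouse is drinking or asleep. The bottles have no bearing on the dose. Run the validated regimen and score gait as proposed.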